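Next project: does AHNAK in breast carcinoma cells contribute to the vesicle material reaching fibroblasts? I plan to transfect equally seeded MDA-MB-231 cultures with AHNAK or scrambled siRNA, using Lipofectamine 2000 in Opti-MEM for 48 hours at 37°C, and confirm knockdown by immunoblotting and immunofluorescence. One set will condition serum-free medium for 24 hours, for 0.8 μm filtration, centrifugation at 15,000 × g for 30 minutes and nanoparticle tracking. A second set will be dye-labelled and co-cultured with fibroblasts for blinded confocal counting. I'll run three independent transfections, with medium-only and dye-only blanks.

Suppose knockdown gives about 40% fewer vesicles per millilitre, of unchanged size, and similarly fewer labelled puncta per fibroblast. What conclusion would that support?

Both readouts depend on the number and health of the donor cells, so their agreement does not by itself exclude a growth effect. To explain the whole result, knockdown cultures would need about 40% fewer productive cells. Assuming a doubling time of roughly 30 hours, that requires substantial death or growth slowed by about a third from the moment of transfection, and more if depletion takes a day to develop.

Lipofectamine toxicity and serum withdrawal are shared with the scrambled control, so the deficit would have to be specific to the AHNAK siRNA. AHNAK is a membrane-associated scaffold that is not generally required for survival or division, and a loss that large would probably be apparent during immunofluorescence. Dying cells also tend to release extra particles. A modest difference in cell number is possible, but it is unlikely to explain the full decrease.

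An off-target effect is the other consideration, since immunoblotting confirms depletion without proving specificity. Nothing here particularly suggests one, and a second siRNA sequence would address it.

The result would support the conclusion that AHNAK contributes to vesicle output from MDA-MB-231 cultures and to the amount of labelled material reaching fibroblasts. The similar decreases are most simply explained by a reduced supply of vesicles of unchanged size, with no need to invoke altered uptake. A viable cell count at harvest would allow the effect to be stated per cell. The data would not identify the step in vesicle release that is affected or show a functional change in the fibroblasts.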